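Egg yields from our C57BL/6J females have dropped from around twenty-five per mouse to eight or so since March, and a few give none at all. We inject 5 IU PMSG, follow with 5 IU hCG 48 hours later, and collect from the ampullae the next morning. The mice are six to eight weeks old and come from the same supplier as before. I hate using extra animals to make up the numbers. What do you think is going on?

My best bet is that your hormones have lost potency, especially the PMSG. Replace both, freeze single-use aliquots and thaw just before injecting. At your next scheduled collection, check the ovaries:

- Small ovaries with few large follicles suggest weak PMSG or missed injections, so check technique too.
- Many large, unruptured follicles suggest weak hCG or early collection. Collect 14 to 16 hours after hCG.

If fresh hormones don't help, check the light timer and any room changes since March, including the clock change. Give hCG a few hours before lights out.

To save animals, switch to females aged three to four weeks, which usually yield more. Meanwhile, unruptured follicles from poor responders may provide oocytes for in vitro maturation.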